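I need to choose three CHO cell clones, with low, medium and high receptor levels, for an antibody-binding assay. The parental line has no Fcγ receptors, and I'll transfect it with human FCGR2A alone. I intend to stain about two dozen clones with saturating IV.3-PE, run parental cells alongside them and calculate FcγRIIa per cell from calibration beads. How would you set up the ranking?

Rank them directly on IV.3 staining. Extra care is needed when cells carry FcγRIIb, as blood B cells do, because IV.3 binds it at saturation and inflates the FcγRIIa count. There you would add unlabeled 2B6 N297Q first and test its effect yourself, given the mixed results among labs. Your clones will have FcγRIIa as their only Fcγ receptor, so that error cannot arise. Make sure IV.3 saturates the brightest clone, subtract the stained parental signal and apply the bead calibration. Pick your three clones from those counts, with no 2B6 step.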